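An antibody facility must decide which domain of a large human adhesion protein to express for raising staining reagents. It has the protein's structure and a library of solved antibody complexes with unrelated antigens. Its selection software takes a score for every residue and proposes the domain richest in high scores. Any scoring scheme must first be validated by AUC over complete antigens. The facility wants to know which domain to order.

The choice inherits the residue ranking, so consider how contacts arise. A residue must be exposed and then be bound. For amino acid a, approximately,

P(epitope | a) = P(exposed | a) × P(epitope | exposed, a).

The first factor varies strongly among amino acids, and the second much less. By Bayes' rule, the log-odds of contact equal a constant plus L(a) = log[p_epitope(a)/p_background(a)]. This retains both factors provided the background contains all non-epitope residues, including buried ones. A surface-only background largely cancels the stronger factor. Geometric exposure cannot fully replace it, probably because regional composition carries information that geometry misses.

Therefore, count contacts within 4 Å against everything else, with pseudocounts and redundancy weights. Because antibodies bind patches, sum L within Cα radius k, weighting distance d by 1 − 0.8d/k, on the antibody-free biological assembly. Score (1 − α) × sum + α × exposure, tuning α and k, starting near 22 Å, within homology-split training folds.

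Pass the validated scores to the software. High-scoring domains are plausible targets, although their scores partly reflect ordinary surface character.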